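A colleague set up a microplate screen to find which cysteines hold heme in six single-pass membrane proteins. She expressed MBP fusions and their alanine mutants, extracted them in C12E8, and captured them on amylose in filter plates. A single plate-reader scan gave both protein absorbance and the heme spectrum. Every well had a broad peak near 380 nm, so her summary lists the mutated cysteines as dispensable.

The screen cannot yet exclude those cysteines. Detergent can strip a ligand from heme that stays bound, making wild types resemble mutants. C12E8 is optically convenient, but she has not checked that it preserves coordination.

She should re-extract the wild types in fresh 1% Triton X-100, wash and elute in 0.1%, and read them beside C12E8 preparations with matched blanks. Paired peaks around 370 and 450 nm suggest two thiolates. Mutants belong in whichever detergent preserves that pair. Evidence for this effect is limited, so each protein needs its own comparison.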